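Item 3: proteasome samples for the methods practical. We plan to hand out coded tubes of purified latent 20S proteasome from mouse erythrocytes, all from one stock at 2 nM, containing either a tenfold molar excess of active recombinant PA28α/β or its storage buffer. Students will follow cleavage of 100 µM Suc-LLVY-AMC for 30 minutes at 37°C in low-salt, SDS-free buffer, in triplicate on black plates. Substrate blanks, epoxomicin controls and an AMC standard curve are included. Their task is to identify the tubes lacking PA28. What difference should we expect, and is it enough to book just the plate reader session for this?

Latent 20S proteasome cleaves Suc-LLVY-AMC slowly because the N-terminal tails of its α subunits close the entrance to the catalytic chamber. PA28α/β opens that gate without needing ATP or ubiquitin, and short fluorogenic peptides report the opening well. A tenfold excess over 2 nM proteasome is 20 nM activator, which should give substantial binding in low-salt buffer even if some ends remain uncapped. The reasonable expectation is a rate several times to tens of times higher with PA28, with the exact factor depending on the preparation.

The contrast would shrink if the gate were already open in the tubes lacking activator. SDS is the usual cause, and it is absent. Handling or low ionic strength can raise basal activity somewhat, but the preparation is described as latent, and every tube shares the same stock and therefore the same baseline. Inactive PA28 is excluded by its stated activity, while any effect of glycerol or salt carried in with it is matched by the storage buffer in the other tubes.

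The measurement could also mislead if the fast reactions ran out of substrate. Even at an illustrative ten cleavages per second per particle, 2 nM enzyme would consume 36 µM of the 100 µM supplied in 30 minutes. That might bend a progress curve, but it could not make an activated sample resemble a latent one. Substrate blanks account for free AMC and spontaneous hydrolysis, epoxomicin shows that the signal comes from the proteasome, and the standard curve converts fluorescence into product. Student pipetting error should be much smaller than a severalfold effect, and triplicates will expose an occasional missed well.

The students need only sort tubes into two known classes, so demonstrating the complex on a native gel or blot would add time without changing their assignments. The tubes lacking PA28 will be those with shallow slopes, well below the steeply rising activated samples. Booking just the plate reader session is enough, and the practical can run as planned.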